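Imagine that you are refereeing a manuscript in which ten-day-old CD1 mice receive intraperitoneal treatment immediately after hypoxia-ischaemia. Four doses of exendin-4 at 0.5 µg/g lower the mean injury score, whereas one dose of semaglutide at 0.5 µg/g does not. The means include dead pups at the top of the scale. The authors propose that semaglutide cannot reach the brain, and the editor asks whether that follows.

Start from how each mean is built. If a fraction d of pups dies and receives the maximum score M, while survivors average S, then

mean = dM + (1 − d)S.

Against a control mean C, any apparent benefit vanishes when

d = (C − S)/(M − S).

An unchanged mean can therefore conceal healthier survivors. Request deaths and survivor scores for each group.

Next, consider what the dose does. Semaglutide produces hypoglycaemia in these animals within half an hour, persisting a day later, and extra deaths are to be expected at 0.5 µg/g. Low glucose might raise both d and S, although that link is unproven. Request glucose readings from injured drug and vehicle groups at 30 minutes, 2 hours and 24 hours.

Finally, both drugs raise brain cAMP in uninjured pups, an indirect sign of receptor activation. Semaglutide also protects roughly as well as exendin-4 when given once, immediately after injury, at 0.25 µg/g intraperitoneally with 2 mg/g oral glucose.

Tell the editor that poor penetration does not follow, and ask for that regimen to be tested against vehicle plus glucose.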